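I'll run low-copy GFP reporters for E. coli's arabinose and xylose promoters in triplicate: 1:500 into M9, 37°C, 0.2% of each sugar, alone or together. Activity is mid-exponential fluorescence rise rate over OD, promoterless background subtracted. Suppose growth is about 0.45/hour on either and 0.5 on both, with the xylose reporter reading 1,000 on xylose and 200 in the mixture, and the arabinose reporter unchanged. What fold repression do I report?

The cultures grow at slightly different rates, 0.45 per hour on xylose and 0.5 on the mixture, and faster growth dilutes GFP more quickly. Does part of the drop just reflect dilution?

That would affect fluorescence per OD, which at steady state is the production rate divided by the growth rate. My measure is the rate of rise of total fluorescence divided by OD. Division shares stable GFP among more cells without removing any from the well, so this already gives production per unit biomass and needs no dilution correction. Dividing by growth rate would give about 5.6-fold, but that would describe GFP concentration.

Growth can also shift plasmid copy number and general expression capacity. However, a growth difference of about 11% should produce only a correspondingly small change, nowhere near fivefold. The arabinose reporter is also unchanged in the mixture, which argues against a general fall in expression.

The calculation is therefore 1,000 divided by 200. I'll report that arabinose represses the xylose promoter fivefold during mid-exponential growth, leaving 20% of its activity on xylose alone, while xylose has no detectable effect on the arabinose promoter. I'll give the spread from the triplicates and list the growth rates alongside.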